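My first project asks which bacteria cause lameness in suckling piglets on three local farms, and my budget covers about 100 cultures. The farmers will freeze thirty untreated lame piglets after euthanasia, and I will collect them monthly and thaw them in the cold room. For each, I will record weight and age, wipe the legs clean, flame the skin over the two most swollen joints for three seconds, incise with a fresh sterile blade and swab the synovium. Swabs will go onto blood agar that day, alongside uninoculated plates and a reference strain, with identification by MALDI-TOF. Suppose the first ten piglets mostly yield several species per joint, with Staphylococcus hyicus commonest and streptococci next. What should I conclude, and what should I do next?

Several species in most joints makes me suspicious of my sampling. An infected joint usually has one dominant organism, and although wounds can introduce mixtures, I wouldn't expect that in most piglets. Staphylococcus hyicus and streptococci can both cause arthritis, but they also live on piglet skin, so their names don't settle anything.

My uninoculated plates argue against contaminated agar, and the reference strain supports the culture and identification, but neither has passed through a carcass. Misidentification wouldn't create several colony types anyway. Freezing could kill fragile organisms and alter the ranking, but cannot itself add species. Spread after death is possible if freezing was slow, although I would then expect more gut bacteria than staphylococci.

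The likeliest weak point is the incision. Wiping doesn't sterilise, and three seconds of flame on cold, damp skin may leave bacteria alive in follicles, creases and scabs. My sterile blade then goes through that skin into the joint, possibly carrying thaw fluid with it. I can't be sure this happened, but it would produce just this result, and twenty more piglets sampled identically would only repeat the ambiguity. A normal-looking joint from the same animal would show what carcass handling and sampling yield without visible disease, allowing that septicaemia could occasionally seed it too. I have used twenty cultures and need forty more for swollen joints, so twenty controls would bring me to eighty.

For now I conclude only that these organisms were recovered, and I will keep the first ten piglets out of any ranking of causes. For the remaining twenty, I'll peel back the skin, sear the exposed capsule with a hot spatula and enter with a second sterile blade. I'll also culture one normal-looking joint per piglet in the same way. Pure or dominant growth in swollen joints with a clean control will count as a probable cause, while matching mixtures in both will remain uninterpretable.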